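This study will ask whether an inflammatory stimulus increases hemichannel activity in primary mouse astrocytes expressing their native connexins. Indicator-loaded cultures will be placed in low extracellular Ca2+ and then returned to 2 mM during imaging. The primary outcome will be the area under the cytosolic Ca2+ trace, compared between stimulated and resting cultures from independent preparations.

These traces arise when restored Ca2+ enters through hemichannels opened by the low-Ca2+ bath, and their area reflects the whole cellular response that follows. In Cx26-overexpressing HaCaT keratinocytes, much of it comes from a broad, late wave, which occurs from 60 µM and disappears from 20 µM. Maximizing opening can therefore cost sensitivity. This has not been established in astrocytes, so a pilot will set our starting level.

Replicate cultures will spend 15 minutes at room temperature in 20 or 60 µM Ca2+, with or without a validated hemichannel blocker. We will record a baseline and ten minutes at 2 mM, then calculate the unblocked-minus-blocked area at each level. Areas will not be used where the blocker takes traces below baseline.

A smaller gap at 20 µM will select 60 µM. We will allow 20 µM only with a preserved wave and a clear, undiminished gap. Should neither provide both, we will check connexin expression and test higher starts. The selected concentration will then be fixed for stimulated and resting cultures alike.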